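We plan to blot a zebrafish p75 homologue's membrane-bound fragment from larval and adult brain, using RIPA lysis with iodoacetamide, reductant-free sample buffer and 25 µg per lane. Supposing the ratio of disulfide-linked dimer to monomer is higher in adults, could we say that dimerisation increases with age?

A ratio also rises when its denominator goes missing. By sparing a bond during preparation, you may spare bulky complexes that keep protein out of its band, and different tissues may suffer unequally. If adult extracts retain more monomer that way, you would mistake sample behaviour for development.

The mammalian p75 fragment can smear and lose monomer without reductant, probably through aggregation. Adding 1% β-mercaptoethanol, well short of the usual 5%, clears this while preserving its transmembrane Cys257 dimer. The evidence is narrow, and your homologue may differ.

Inspect full lanes from both ages first. Clean lanes would support your interpretation as a relative comparison. If either smears, run that lysate at 0%, 1% and 5% with empty wells between, seeking less smear, clear monomer and surviving dimer. Go lower if the dimer disappears, then compare ages at one concentration with identical heating.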